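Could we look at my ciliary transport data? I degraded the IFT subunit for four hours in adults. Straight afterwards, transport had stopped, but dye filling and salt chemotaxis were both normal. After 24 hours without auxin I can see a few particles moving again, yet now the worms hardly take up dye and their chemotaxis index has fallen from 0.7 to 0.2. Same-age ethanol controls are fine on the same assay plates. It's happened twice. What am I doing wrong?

Probably nothing. Transport stops as soon as the subunit is lost, but existing cilia can keep working for hours before they shorten or lose signalling proteins. Depletion can also outlast washout by days, so your cilia may have had little transport for most of 28 hours. You're probably seeing that delayed decline, with repair only beginning.

There are three possibilities, and the likeliest two can act together:

1. The cilia have shortened and need longer to regrow, which would explain both defects. Follow recovery to 48 and 72 hours.
2. The subunit is still scarce, since a few moving particles is far from normal transport. Measure its level and train frequency against controls. While they stay low, a persistent defect doesn't show permanent damage. Use a shorter pulse or less auxin, rinse well, and transfer again after an hour to limit carryover.
3. The cilia have regained their length but not their normal contents or access to the outside. Suspect this if length and transport recover while the defects persist, and try a one- or two-hour pulse.

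To separate these, image an independent ciliary marker, since the tagged subunit can't report length while depleted. Score length, transport, DiI filling and chemotaxis at 0, 8, 24, 48 and 72 hours after washout, including ASER in the imaging for the salt response. Add a continuous auxin group, which should develop the same defects if the washout is blameless, and auxin-treated untagged worms to exclude drug effects. Sample the continuous group every few hours over the first day to find each readout's onset, since dye filling and chemotaxis needn't fail or recover together.

Keep controls age-matched throughout, because chemotaxis declines in older adults and could mask recovery.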